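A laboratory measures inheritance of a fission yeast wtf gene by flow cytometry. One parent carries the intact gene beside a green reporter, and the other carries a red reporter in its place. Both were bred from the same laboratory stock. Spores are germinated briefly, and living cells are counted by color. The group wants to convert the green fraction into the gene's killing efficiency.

Meiosis produces equal numbers of green and red spores. Green spores make the driver's antidote and survive. If a fraction k of unprotected spores dies, the green share of survivors is T = 1/(2 − k), giving k = 2 − 1/T.

This assumes that no red spore is protected. However, gene conversion during the crosses that built the parents can turn a paralog into a matching antidote, which protects spores inheriting it. If a fraction p of red spores inherits a fully effective one, red survival is 1 − k(1 − p), so

T = 1/[2 − k(1 − p)].

The simple calculation therefore returns k(1 − p). An unlinked suppressor in one parent halves apparent killing, and one in both parents hides it. Counting more cells cannot separate k from p, so the parents must be checked first.

1. Rank paralogs by protein similarity to the driver's poison. Favor close antidote-only genes, which lack the short transcript or its start codon near exon 2, and include imperfect matches.
2. In both actual parents, amplify the target locus and candidates from unique flanks and Sanger-sequence them completely. Band sizes miss substitutions, and short reads can be misassigned. Consider long reads for numerous candidates.
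3. Align each allele with its reference, the other parent's allele and the driver. Inspect last exons for copied tracts, and compare repeat counts and C-terminal residues.
4. Replace suspect stocks or delete the locus in both parents. Estimate k from the suppressor-free cross.
5. Predict T with the suspect present, then compare. For recombination fraction r, estimated from green spores only, p is r if only the green parent carries it, 1 − r if only the red does, and 1 if both do.

If drive remains absent, test one integrated copy against empty vector in a divergent isolate. How often such suppressors arise is unknown, and sequence only nominates them, so genetic confirmation is necessary. Unrelated suppressors escape this screen.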